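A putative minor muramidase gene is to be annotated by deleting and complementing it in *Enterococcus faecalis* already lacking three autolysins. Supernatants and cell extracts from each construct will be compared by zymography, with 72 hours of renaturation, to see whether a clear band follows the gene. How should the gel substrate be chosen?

Uncertainty over whether the protein is secreted need not detain us, because both fractions will be loaded. The weakness is that function will be inferred from an aftereffect, and a process can occur without its expected aftereffect. Bacteria can likewise inhabit a mouse's gut for weeks without turning up in faecal cultures, although why is unknown.

Here the process is hydrolysis and the aftereffect is loss of stainable wall. Extensive cross-linking probably prevents that loss when cuts are few. Every construct could then look blank, and a working gene be labelled inactive.

A hydrolase missed on parental walls can become visible on autoclaved cells with reduced cross-linking. Obtain Δ*ponA* Δ*pbpF* Δ*pbpZ* in the same background, as borrowing another strain may lower sensitivity. Harvest at OD600 about 0.3, wash and autoclave, treating parental cells identically. Stripping wall polymers can enhance or abolish digestion, so extract only half of each batch with trichloroacetic acid, and compare the constructs on all four substrates at 0.2% weight/volume.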